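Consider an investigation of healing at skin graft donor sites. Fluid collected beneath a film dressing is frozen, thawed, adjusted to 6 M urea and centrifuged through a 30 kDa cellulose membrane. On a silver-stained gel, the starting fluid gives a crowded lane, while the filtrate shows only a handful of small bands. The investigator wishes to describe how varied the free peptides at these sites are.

Re-extract the fluid with 0.05% RapiGest or 0.1% trifluoroacetic acid added to the urea before filtration. Urea alone leaves many peptides unrecovered, so it gives both fewer bands and fewer mass spectrometry identifications. Prepare one aliquot with each additive and a third with neither, incubate for 30 minutes at room temperature, filter, and run them in adjacent lanes. If either additive fills out the pattern, the original preparation understated the diversity. Adopt whichever buffer yields the most unique peptides. Until this comparison is done, the handful of bands describes only what urea recovered.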